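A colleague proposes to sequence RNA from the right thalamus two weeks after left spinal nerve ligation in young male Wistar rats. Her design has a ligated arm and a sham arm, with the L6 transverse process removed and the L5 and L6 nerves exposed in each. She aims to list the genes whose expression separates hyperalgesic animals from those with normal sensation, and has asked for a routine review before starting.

Most people would first confirm that sham thresholds and weight bearing look normal, and then start sequencing. Those tests overlook the heightened response to strong forces that persists in the operated paw of at least some such shams at two weeks. Expression changes common to both arms could then drop off her list. Because laboratories have reached different answers, she should check the animals she will sequence.

She needs an intact, age-matched arm on the same timetable. All rats should receive an ascending filament series reaching beyond threshold, at baseline and endpoint, with an equal delay before dissection because painful stimulation can itself alter transcription. A scorer should grade response intensity from anonymised clips that show no scars.

She can then compare signed above-threshold changes, using the intact rats' repeatability to fix a tolerable excess. Recovery on this measure requires high ligated scores and a sham-minus-intact confidence interval completely beneath that value.

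I recommend sequencing three arms, reading ligated against sham for what ligation adds to surgery, and ligated against intact for the departure from normal.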